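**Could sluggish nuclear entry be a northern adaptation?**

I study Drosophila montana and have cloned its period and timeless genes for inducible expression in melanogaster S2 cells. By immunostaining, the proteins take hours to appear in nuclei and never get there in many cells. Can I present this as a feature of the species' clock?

Not yet, because your host cells could be responsible. Melanogaster TIM brings PER inside using importin α1, which seems scarce in some S2 sublines without limiting period in flies. Whether your proteins behave similarly needs testing.

In one subline, run your pair and the melanogaster pair, each with full-length importin α1 or empty vector. Compare onset and final nuclear fraction. If importin speeds or increases entry, transport capacity contributes to the sluggishness, so judge species differences under both conditions. Then examine montana pacemaker neurons before attributing any remaining delay to its clock.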